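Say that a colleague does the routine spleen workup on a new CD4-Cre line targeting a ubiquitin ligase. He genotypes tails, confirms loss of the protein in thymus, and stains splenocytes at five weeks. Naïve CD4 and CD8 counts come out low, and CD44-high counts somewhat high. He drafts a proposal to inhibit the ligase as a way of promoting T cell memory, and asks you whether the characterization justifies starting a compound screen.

The screen rests on the assumption that the extra CD44-high cells lack the ligase, and none of his measurements tests that. Tail DNA shows what the mouse inherited, and the thymic result describes thymocytes. A small minority that escapes deletion can come to dominate peripheral CD44-high cells of both lineages, even in young mice. If that has happened, ligase loss puts T cells at a disadvantage, and the proposal has lost its rationale.

He should take five-week-old spleens and sort six populations: naïve, CD62L+CD44+ and CD62L−CD44+ cells, each from CD4 and CD8. Each needs a genomic PCR that resolves floxed and deleted alleles. For any mixed population, he should quantify the undeleted cells and remove them from the counts before comparing with controls.

If the enlarged populations are fully deleted, he can go on to ask whether altered differentiation or homeostatic expansion explains them. If they are undeleted, he should report escape, with mutants failing to persist or compete. My recommendation is to hold the compound order and run those six PCRs first.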